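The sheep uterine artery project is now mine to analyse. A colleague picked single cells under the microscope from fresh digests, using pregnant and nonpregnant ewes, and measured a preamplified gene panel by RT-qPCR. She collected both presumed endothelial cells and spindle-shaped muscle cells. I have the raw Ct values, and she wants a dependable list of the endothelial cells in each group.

My instinct is to discard anything with MYH11, but this artery is mostly muscle and the assay detects traces. If every endothelial cell carries a little, I'll hand back an empty list. The precedent is slight and comes from mouse aorta, so I need to look for myself.

Using intron-spanning assays and singlets expressing GAPDH and HPRT1, I'll plot MYH11 Ct in CDH5-positive cells against her muscle cells, group by group. If candidates are mostly negative, strict exclusion stands. If they are broadly but weakly positive, I'll put the threshold midway between the medians, provided a clear gap exists. Candidates with later or missing signals stay, and overlapping ones get flagged.

I also need independent support from each lineage. I'll look for ADGRF5 and ADGRL4 with little LGR6 or MRGPRF, once I know those markers discriminate in sheep. Strong expression of both pairs would suggest a doublet, whereas faint MYH11 alone would not. PTPRC remains grounds for removal if its background is clean.

Last, I'll count losses per marker and group, and see how the list changes when the threshold moves two cycles.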